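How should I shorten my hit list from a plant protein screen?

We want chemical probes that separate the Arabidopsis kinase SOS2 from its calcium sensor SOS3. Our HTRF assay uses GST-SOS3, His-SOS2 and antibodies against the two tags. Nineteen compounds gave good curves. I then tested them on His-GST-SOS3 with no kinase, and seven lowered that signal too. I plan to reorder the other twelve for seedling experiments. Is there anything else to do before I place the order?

Best answer: Keep all nineteen until you have run them against His-tagged GST alone. Your control contains SOS3, so a compound that binds SOS3 may lower its signal, and those seven could include the very probes you want. GST dimerises, which may allow energy transfer between neighbouring fusion molecules, and a ligand could change how they associate. That explanation is unproven, but your present data cannot separate binding from interference.

First, titrate His-GST-SOS3 until its signal matches the screening assay. Use His-GST at that same concentration, with identical antibodies and buffer, so that GST dimerisation is comparable.

Next, run dose responses in all three assays. For each well, calculate R = 10,000 × emission at 665 nm / emission at 620 nm. Percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Check the 620 nm donor readings separately for quenching or fluorescence.

Then sort the compounds:

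- Reject those that inhibit His-GST at concentrations comparable to the screening assay.
- Keep those that inhibit His-GST-SOS3 but spare His-GST as candidate SOS3 binders. Equal potency with and without SOS2 is acceptable, since one binding event could cause both effects.
- Keep those that affect neither control, with their binding site marked as unknown.

Measure binding to GST-free SOS3 by thermophoresis or SPR, including compounds from both retained groups. Follow with co-immunoprecipitation of the native complex, dividing recovered partner by recovered bait, and then test pathway activity in plant cells.

Don't call the seven inhibitors yet, even if His-GST stays flat. Aggregating or unfolding SOS3 could give the same pattern, and there is too little evidence to say how often it signals useful binding. The follow-up experiments will tell you that for your own compounds.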